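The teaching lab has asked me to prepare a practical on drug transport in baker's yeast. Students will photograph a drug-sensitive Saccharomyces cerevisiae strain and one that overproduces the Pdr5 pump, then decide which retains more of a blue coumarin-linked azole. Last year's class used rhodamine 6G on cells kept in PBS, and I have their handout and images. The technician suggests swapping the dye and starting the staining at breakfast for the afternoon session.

The brightness in these pictures comes from probe that entered a cell, escaped export and stayed through washing. Rhodamine builds up in starved cells, but coumarin azoles seem to need growth. In Candida albicans, buffer can leave even susceptible cells dark despite added glucose, so a straight swap might give my students two blank slides.

I cannot assume baker's yeast behaves identically. I will first try both strains in PBS, PBS with 2% glucose, and YPAD. For YPAD, I will dilute overnight cultures 1:50, shake for two hours at 30 °C, add 1 µM probe for two more, then wash and mount in PBS. The class will use the medium and lowest dose that clearly label the sensitive strain and separate the pair after background subtraction.

Staining from breakfast is risky too. An active azole can promote its own entry over hours, probably by permeabilizing membranes. I will run a time course, with a weaker enantiomer if available, and schedule imaging ahead of any late jump.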